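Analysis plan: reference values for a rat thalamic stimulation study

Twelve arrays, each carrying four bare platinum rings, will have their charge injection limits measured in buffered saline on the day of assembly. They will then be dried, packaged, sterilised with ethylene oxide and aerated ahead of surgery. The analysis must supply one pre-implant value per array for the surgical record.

Use the assembly-day measurements as the reference. A later baseline is needed when platinum carries a conductive hydrogel, whose limit falls after drying and ethylene oxide treatment. These rings are bare metal, with no gel to lose water, take it up again or react with the gas.

For each ring, find the current at which balanced biphasic pulses produce a cathodic polarisation of −0.6 V against Ag/AgCl, excluding access voltage. Calculate current × phase width ÷ geometric area, keeping phases at 100 microseconds. We will enter each array's four-ring mean in the record.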